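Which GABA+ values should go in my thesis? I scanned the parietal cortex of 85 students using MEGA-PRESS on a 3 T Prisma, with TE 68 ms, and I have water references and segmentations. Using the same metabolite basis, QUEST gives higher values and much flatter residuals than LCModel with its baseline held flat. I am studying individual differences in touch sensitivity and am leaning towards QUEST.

Plot the fitted GABA component over your mean spectrum first. Your basis lacks macromolecules, so QUEST can broaden GABA to cover them along with an unrelated feature at 3.2 ppm. That cleans the residual but probably inflates GABA+ and weakens its tracking of individual differences. If QUEST's component spans 3.2 ppm and LCModel's does not, choose LCModel despite the leftover peaks.

As a supporting check, rank-correlate each set of water-referenced values with grey matter fraction, without tissue correction or bivariate outliers. Bootstrap the difference, and distrust a clearly weaker method.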